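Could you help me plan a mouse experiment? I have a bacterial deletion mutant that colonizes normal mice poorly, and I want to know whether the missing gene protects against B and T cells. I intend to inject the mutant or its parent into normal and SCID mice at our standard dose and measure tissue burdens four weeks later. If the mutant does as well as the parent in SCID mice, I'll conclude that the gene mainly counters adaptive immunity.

Run a small SCID pilot first, because a dose that reveals a defect in normal mice can conceal it in SCID mice. Anecdotally, *Borrelia burgdorferi* lacking the adhesins DbpA and DbpB keeps up with its parent in SCID mice at about 10^4 organisms but lags at about 10^3.

Set up four groups: parent and mutant, each at your standard dose and at one tenth of it. Measure burdens at four weeks, looking for a dose at which the parent infects reliably and the mutant is clearly lower. Whichever dose you choose, give it to both hosts in the main experiment, or you will confound host with dose.

Is the lower dose sure to uncover a hidden defect? No. Masking is known for just that mutant, injected intradermally into young C3H-background mice, so the pilot is how you find out about yours.

Keep your standard dose if the strains separate at both, and switch if only the lower dose separates them. If neither does, move nearer the parent's infectious threshold before crediting adaptive immunity.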